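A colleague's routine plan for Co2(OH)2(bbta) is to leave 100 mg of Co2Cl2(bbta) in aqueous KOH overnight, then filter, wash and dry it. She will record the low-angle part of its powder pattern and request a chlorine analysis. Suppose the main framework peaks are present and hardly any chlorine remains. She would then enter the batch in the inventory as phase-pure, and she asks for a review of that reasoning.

A powder pattern is the sum of contributions from all crystalline phases, and a chlorine analysis reports only how much chlorine remains. Framework mixed with a chlorine-free impurity would therefore give both of her readings.

That matters because treating Co2Cl2(bbta) with KOH can yield significant Co(OH)2 as well as the intended product. The diffraction record for this is small and labs report conflicting outcomes, so her material needs its own check and should not be presumed contaminated. She should scan widely enough to cover the Co(OH)2 reflections, with cobalt fluorescence suppressed.

The main revision is to use ammonia, which largely avoids the impurity. The desolvated solid should have three successive 24-hour soaks at room temperature, each in a fresh 100 mL of 1 M aqueous ammonia. It then needs three days of daily water changes until no longer basic, a methanol rinse, and vacuum drying at 160 °C for 12 hours.

She should expect negligible chlorine and no detectable Co(OH)2, and on seeing both should store the batch under nitrogen and enter it with that description.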